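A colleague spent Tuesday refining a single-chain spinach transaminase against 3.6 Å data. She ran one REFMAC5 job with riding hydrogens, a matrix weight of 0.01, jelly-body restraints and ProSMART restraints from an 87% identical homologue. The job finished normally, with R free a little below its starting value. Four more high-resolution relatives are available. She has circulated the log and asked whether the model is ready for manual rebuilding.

The job should be rerun first, with three changes.

The easiest to overlook is the hydrogens. Having no parameters of their own makes them look harmless, but in REFMAC5 at poorer than 3 Å they more often than not leave R free higher, by something like half a point. She should switch to MAKE HYDROGEN NO. No mechanism is established, and other versions may behave differently. If she values their effect on clashes, she can toggle that one keyword and compare both scores.

Second, the weight of 0.01 should give way to automatic weighting. A small value feels prudent, but it commonly harms R free, and the right value cannot be guessed from resolution.

Third, she should separate the restraints, since jelly-body resists the movement that the homologue is meant to produce. The opening run should be 40 cycles with homologue restraints alone, under EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Its output should then relax into the data for 20 cycles with jelly-body alone, at sigma 0.01.

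She should also use the other relatives, provided they reach 75% identity and coverage, and ideally pass 85% identity. After sorting them by global plus local r.m.s.d., she can repeat both runs with the top one, two and three, the bottom one, two and three, and the full set. A run with backbone hydrogen-bond restraints and one with only jelly-body complete the candidates.

To choose, she should compute Q = R free + c × (highest MolProbity percentile − candidate's percentile) and take the lowest. The factor c is the spread in R free divided by the spread in percentiles, or zero when percentiles do not vary. The winner's R free will be mildly optimistic.

Rebuilding can begin once she has confirmed an improved Ramachandran plot and examined the difference maps. Should refinement stall, molecular replacement with a different conformation is the next step.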